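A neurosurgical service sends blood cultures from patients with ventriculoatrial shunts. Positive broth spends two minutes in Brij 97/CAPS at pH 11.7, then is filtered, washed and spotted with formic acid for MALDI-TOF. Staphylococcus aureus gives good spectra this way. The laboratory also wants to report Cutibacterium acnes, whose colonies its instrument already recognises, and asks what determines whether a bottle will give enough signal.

Signal scales roughly as N × R × E, where N counts cells retained without buffer, R is relative recovery with buffer, and E is extraction efficiency. Formic acid improves only E, so it cannot compensate when R approaches zero. That reportedly happens through lysis to thick-walled C. acnes, and often to Neisseria meningitidis. Since wall type is unreliable and laboratories disagree, measure each species yourself. Filter equal blood-free portions after buffer or saline, count retained cells microscopically, and calculate R = buffer count / saline count. If R is tiny, identify colonies from untreated broth, grown anaerobically for C. acnes.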